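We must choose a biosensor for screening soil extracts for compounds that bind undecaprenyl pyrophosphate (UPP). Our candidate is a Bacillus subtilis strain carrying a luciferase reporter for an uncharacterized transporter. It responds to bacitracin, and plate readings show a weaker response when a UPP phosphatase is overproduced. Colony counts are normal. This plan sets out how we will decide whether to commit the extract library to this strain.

The customary approach would accept the dimmer signal as validation, but phosphatase overproduction can suppress output by about half for unrelated reasons, even in fully viable cells. We could then assign every screening hit to the wrong target.

Approval will instead depend on a drug-specific change in sensitivity.

1. We will delete bcrC to accumulate UPP, and complement the deletion.
2. We will titrate bacitracin from zero toward the plateau, below inhibitory doses, reading luminescence per OD at about 30 minutes.
3. After comparing raw plateaus, we will normalize each strain to its own range and fit y = 100/(1 + (EC50/dose)^h), where EC50 is the half-maximal dose and h is the slope. An extra sum-of-squares F test will compare shared and separate EC50s.
4. We will repeat this with inducers that bind other targets, and with PsdAB responding to nisin.

Screening proceeds if deletion lowers only the bacitracin EC50, preserves curve shape, and is reversed by complementation. Lower plateaus across all drugs will not qualify. Because this test has a mixed record elsewhere, we will confirm it with independent clones first.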